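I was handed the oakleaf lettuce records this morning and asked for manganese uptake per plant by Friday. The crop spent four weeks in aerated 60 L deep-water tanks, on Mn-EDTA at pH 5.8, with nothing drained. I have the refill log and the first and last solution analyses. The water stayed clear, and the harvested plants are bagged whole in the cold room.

A quick answer from the water analyses would credit my lettuce with manganese it may never have absorbed. The missing share could be nothing or more than half, despite the chelate and clear water, and I can't assume it's in the roots.

I'll dry, weigh and analyze roots, mature leaves and young leaves separately, sum dry mass times concentration, and divide by the number of plants sampled. If the tissue results miss Friday's deadline, I'll label depletion as an upper bound and leave it undiscounted, since no single factor fits every system.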